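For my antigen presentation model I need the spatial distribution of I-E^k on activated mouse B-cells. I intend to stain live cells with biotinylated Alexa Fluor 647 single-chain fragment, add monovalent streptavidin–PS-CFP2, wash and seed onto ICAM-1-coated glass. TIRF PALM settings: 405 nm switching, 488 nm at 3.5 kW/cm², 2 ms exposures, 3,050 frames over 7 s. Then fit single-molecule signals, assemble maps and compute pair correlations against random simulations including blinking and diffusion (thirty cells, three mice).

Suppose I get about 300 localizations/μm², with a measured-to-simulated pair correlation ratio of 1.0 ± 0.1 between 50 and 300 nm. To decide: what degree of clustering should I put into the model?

I'll start with the counts. Spreading 300 localizations/μm² over 3,050 frames gives about 0.1/μm² per frame, sparse enough for single-molecule fitting. At a rough diffusion coefficient of 0.2 μm²/s, a molecule moves about 40 nm per exposure, so spots stay compact.

Could background flatten the correlation? Uniform false detections reduce excess correlation by the square of the genuine fraction. With 10% background, a true ratio of 2 still reads about 1.8, and pushing it to 1.1 would require about 70% of detections to be false. That seems unlikely for an abundant surface protein in TIRF, where impurities must pass single-molecule fitting in 2 ms and tend to bleach quickly. Stationary fluorescent specks would add apparent clustering, which I don't see here.

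Motion over the whole recording matters more, since a molecule wanders roughly 2 μm in 7 s. Stationary domains would still accumulate localizations. A circle of 100 nm radius holds about nine by chance, so just a few extra neighbours per localization would exceed the 10% tolerance. A freely moving cluster, however, would have its members detected at different places, and simulating diffusion cannot restore that information. Small mobile or short-lived groups could therefore escape, whereas anchored or large, slow clusters should show. That limits what I can exclude, but gives me no positive reason to add clusters. Blinking is already represented in the comparison, and an error that cancelled real clustering across the whole range would be quite a coincidence.

I would put no clustering into the model, using a random Poisson distribution of diffusing I-E^k with pair correlation 1 over 50–300 nm, and about 1.1 as a sensitivity case for persistent domains. I wouldn't treat this as proof that every molecule is monomeric, or use 300/μm² as the molecular density without correcting for blinking, labelling and detection efficiency.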